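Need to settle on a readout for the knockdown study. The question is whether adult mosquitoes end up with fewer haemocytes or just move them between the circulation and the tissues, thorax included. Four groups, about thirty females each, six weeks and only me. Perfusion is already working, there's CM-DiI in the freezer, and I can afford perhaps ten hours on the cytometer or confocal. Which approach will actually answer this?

I'd pair perfusion counts with imaging of the attached haemocytes in the same females. Perfusion alone can't distinguish fewer cells from more cells sticking to tissues, and cytometry of the perfusate has the same blind spot.

1. Spend the first week or so piloting on about ten spare females. Inject roughly 0.2 µl of freshly diluted 75 µM CM-DiI with Hoechst, and incubate for 20 minutes.
2. Cold-anaesthetise and promptly image defined areas of the thorax and first abdominal segment through intact dorsal cuticle, scoring stationary cells. Do this before perfusing or cutting, because damaged flight muscle takes up CM-DiI and hides nearby cells, and fixation may not prevent it. Check in the pilot that the injection wound is clear of your counting area and that visibility is similar across groups.
3. Perfuse with a fixed volume onto a slide and count the cells on an ordinary microscope. Keep the flushing consistent, since it can dislodge attached cells.
4. Fix each carcass with formaldehyde for 10 to 15 minutes before further cutting. Count the dorsal and ventral walls of the remaining abdominal segments, scoring the periostial regions separately.
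5. Run balanced batches across three independent cohorts in weeks two to five, with coded slides and knockdown confirmed in siblings. Keep week six for analysis and repeats.

Ten confocal hours gives only five minutes per female, so use widefield fluorescence for routine imaging and save the confocal for the pilot and about six intact thoraces per group. If you have no widefield, or time runs short, perfuse all thirty and image a random eight to ten per group.

Fewer circulating cells with more attached ones supports redistribution, while a fall in both supports depletion. Call the sum an index, because deep thoracic cells and the appendages are missed. CM-DiI labelling may also change with the knockdown, so check the labelled fraction of perfused haemocytes in every group.

If the thorax proves uncountable, qPCR for two haemocyte markers in separate body regions is a useful fallback, though it reflects expression as well as cell number.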